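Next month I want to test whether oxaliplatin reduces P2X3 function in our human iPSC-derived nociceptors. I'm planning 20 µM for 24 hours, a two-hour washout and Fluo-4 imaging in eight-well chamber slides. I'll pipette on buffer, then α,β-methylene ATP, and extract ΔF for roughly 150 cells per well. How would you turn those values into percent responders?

I'd use buffer mean + 3 SD with an upper limit. Your treatment leaves some nociceptors responding to buffer even after washout. That finding comes from one line and pipetting setup, but plan for it. Such responses push the cutoff up, so any modest P2X3 responses below it vanish from your count and could exaggerate a decrease.

Set the limit before comparing groups, above untreated buffer noise and below convincing agonist responses, and don't alter the imaging settings. Score each cell against that limit or its well's mean + 3 SD, whichever is lower. Look through the biggest buffer signals first, and leave the cutoff high if they are drift or movement.

Give the percentage exceeding the limit after buffer as its own result. Tetrodotoxin at 3 µM removes these responses and suits TRPV1 assays, but I wouldn't assume that it spares P2X3.

The limit is practical, though I can't promise how many true responders it retrieves. Expect that a decrease may remain, as P2X3 responses fall at this dose despite capping. Report yours if it holds at several limits and with buffer responders left out.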